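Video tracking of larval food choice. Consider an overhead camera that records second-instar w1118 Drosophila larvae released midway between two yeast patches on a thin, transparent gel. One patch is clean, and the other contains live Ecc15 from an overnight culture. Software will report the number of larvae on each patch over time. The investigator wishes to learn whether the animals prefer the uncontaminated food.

Agarose gives clear images, but it masks escape from Ecc15. Larvae that rapidly leave the contaminated yeast on LB or apple agar remain on it on agarose, probably because the bacteria need the gel's nutrients to generate aversive cues. Recording time also matters, since even on a suitable plate a preference is absent at 20 minutes and clear at 120.

Before trusting a negative from agarose, compare it with LB for 2.5 hours, starting larvae on clean or contaminated patches. For the choice experiment itself, cast the arena in LB agar and film for at least two hours.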